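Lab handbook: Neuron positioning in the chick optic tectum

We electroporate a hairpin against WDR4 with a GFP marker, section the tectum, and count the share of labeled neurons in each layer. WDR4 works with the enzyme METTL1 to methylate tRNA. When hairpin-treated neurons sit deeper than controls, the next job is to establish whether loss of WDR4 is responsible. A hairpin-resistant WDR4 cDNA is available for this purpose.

Build the rescue around WDR4 and METTL1 expressed together. Although the hairpin does not target METTL1, the cell may have too little available to stabilize added WDR4. Resistant WDR4 alone could then fail even with a perfectly specific hairpin.

1. Express WDR4 with and without METTL1, and blot soluble and total protein. Aggregation, or better solubility with METTL1, warns of partner dependence that total lysate can hide.
2. Electroporate a non-targeting control and four hairpin groups, receiving empty vector, resistant WDR4, METTL1, or both. The last group matters most, because without it you cannot tell a shortage of partner from an off-target effect.
3. Use promoters active in the same cells at the same stage, so that the subunits can assemble. Also express METTL1 and the pair without the hairpin to reveal overexpression effects.
4. Titrate WDR4 with METTL1 present, keeping total DNA constant. Take the lowest dose that rescues fully, since a modest shortfall can leave rescue incomplete.
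5. Score while control neurons are completing their migration, because delayed cells may catch up. Compare each rescue with both knockdown and control. Recovery with only the pair supports a specific, partner-dependent defect.
6. Knock down METTL1 separately. Losing either half of the complex should disturb positioning similarly.
7. Repeat the paired rescue with catalytically inactive METTL1. Failure at comparable protein levels indicates that catalysis is needed.
8. Test WDR4 variants only once wild-type rescue works, keeping METTL1 present and protein levels matched. Measure solubility and activity separately, because forced co-expression can conceal an unstable variant.

The evidence for this design is narrow and comes from another complex in mouse cortex, where subunit imbalance is an inferred explanation. WDR4 may rescue unaided in the tectum, and steps 1 and 2 will show whether it does.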